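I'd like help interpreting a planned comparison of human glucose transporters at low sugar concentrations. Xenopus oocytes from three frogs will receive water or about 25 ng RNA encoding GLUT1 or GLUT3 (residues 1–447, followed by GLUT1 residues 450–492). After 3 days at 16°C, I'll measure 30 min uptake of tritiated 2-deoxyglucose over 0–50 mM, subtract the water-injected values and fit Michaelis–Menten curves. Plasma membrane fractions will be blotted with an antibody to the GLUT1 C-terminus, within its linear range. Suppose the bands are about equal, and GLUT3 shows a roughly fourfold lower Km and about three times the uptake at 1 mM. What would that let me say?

Let's start with what we're expressing, which is GLUT3 with a GLUT1 tail. Could that tail distort the kinetics? Tails can influence turnover, but the sugar-binding site lies among the transmembrane helices, which remain essentially GLUT3's. To mislead us, the swap would have to create a fourfold difference from its own donor. Native GLUT3 already has the lower Km, so that is unlikely, and the shared epitope lets us compare the bands directly.

Next we ask whether 30 minutes approximates an initial rate. Oocytes are large and trap deoxyglucose by phosphorylation, so this is reasonable at low concentrations. Trapping may lag at high concentrations and shift the fitted constants, which a short time course would reveal. At 1 mM, any flattening would penalise the faster transporter and shrink our difference.

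Now we check the arithmetic with illustrative Km values of 1.5 and 6 mM. At 1 mM, the transporters run at 40% and 14% of maximum, a ratio of 2.8, so we need no difference in Vmax.

We can say that the GLUT3 construct has higher apparent affinity for deoxyglucose and transports roughly three times as much per unit of plasma membrane transporter at 1 mM in oocytes. Its lower Km is enough to explain that advantage, which very likely reflects native GLUT3.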